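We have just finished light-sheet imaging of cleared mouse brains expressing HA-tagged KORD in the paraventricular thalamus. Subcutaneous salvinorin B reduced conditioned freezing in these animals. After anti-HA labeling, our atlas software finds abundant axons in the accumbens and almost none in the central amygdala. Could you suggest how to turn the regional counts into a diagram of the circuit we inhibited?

A diagram drawn straight from those counts could omit outputs you inhibited. HA is attached to KORD, so axons carrying little receptor may vanish from the scan while salvinorin B still suppresses their cell bodies.

Check this for your construct by co-expressing a separate cell-filling reporter under the same injection conditions. Confirm that both labels mark the same somata, then register both channels to the atlas. Draw potentially affected outputs from the filler and overlay HA as receptor location. Until then, mark the amygdala as unresolved, and call it spared only after testing release there with and without ligand.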